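A hasty reader, seeing plant cells grow no better after an auxin-making gene is induced, would call the gene useless. In fact, the uninduced gene can already be expressed enough to promote growth. The benefit emerges only against cells that lack the construct.

Any baseline defined by withholding an activator may likewise sit above zero, and has to be measured.

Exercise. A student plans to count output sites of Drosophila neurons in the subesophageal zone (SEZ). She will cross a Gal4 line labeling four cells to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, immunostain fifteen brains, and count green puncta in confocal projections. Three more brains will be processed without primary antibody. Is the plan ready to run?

Solution. Nothing here measures what the construct does unprompted, so any basal activity will be added to the result. Gal4 stands in for the inducer, and all the surrounding neurons for the uninduced plant cells. Their GFP would raise her count and could give a dendrite false outputs. Unlike the botanist, she is missing the uninduced sample itself. Omitting the primary antibody cannot expose unwanted expression.

The plan therefore needs another cross. This reporter can produce green SEZ staining with unrelated drivers, probably without Gal4, although the observation comes from one laboratory. Neither four labeled cells nor fifteen brains rules it out.

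She should cross her stock to driverless flies and process the progeny in parallel, with identical settings, letting their variation set the threshold. After mapping her cells with a membrane marker, she should count only puncta above that threshold that follow the branches in single optical sections.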